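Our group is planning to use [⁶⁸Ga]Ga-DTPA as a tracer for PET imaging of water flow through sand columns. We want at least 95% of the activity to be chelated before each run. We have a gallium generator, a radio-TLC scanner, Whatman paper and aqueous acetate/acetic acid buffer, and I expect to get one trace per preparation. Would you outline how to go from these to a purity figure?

The usual approach is to scan the preparation alone and treat everything that migrates as chelate, but that assumes all unbound gallium stays behind. In gallium citrate testing with this paper and buffer, free ⁶⁸Ga can give a peak near the front as well as one near the origin. If that fast peak lay beneath your DTPA complex, a bad preparation could pass with a perfectly ordinary trace. Labs do not all get the same result, so settle it at your own bench.

1. Prepare two strips from the paper you will use routinely. Put generator eluate on one and your tracer on the other, keeping your normal spot size and handling. The eluate strip matters most, because it shows what gallium does with no DTPA present.

2. Develop both in your buffer, mark the fronts, and scan from end to end. Express positions as Rf, the distance moved by the activity divided by the distance moved by the solvent.

3. Locate the product region on the tracer scan and examine the same region on the eluate scan. If it is clear, keep paper and go to step 6.

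4. If it contains any eluate activity, change to iTLC-SG. Make the mobile phase from 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water.

5. Run eluate and tracer again on the new strips. Expect free gallium near Rf 0.1. Citrate runs near 0.9, but take the position of your DTPA complex from its own control, and proceed once the two controls are clearly apart.

6. Place the integration boundary between the control peaks. For each preparation, calculate purity (%) = 100 × product counts / total strip counts.

7. Using the system that separated your controls, load the column when the result is at least 95%, and remake the tracer when it is lower.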